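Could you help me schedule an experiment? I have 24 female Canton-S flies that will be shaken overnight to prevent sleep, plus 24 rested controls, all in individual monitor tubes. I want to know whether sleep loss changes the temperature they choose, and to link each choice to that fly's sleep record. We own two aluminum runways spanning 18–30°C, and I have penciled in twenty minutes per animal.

Cut each trial to three minutes and take one reading at the fly's resting spot. Tested alone, it should already have settled, so neither tracking nor extra waiting is needed. Your schedule takes over eight hours, during which preference rises naturally, and two hours of recovery sleep can erase the deprivation effect. Short trials fit 24 flies per runway into two hours, including handling. Alternate the groups and stagger the end of shaking to match recovery time. Since this timing is only lightly validated, pilot it against 10 and 20 minutes.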